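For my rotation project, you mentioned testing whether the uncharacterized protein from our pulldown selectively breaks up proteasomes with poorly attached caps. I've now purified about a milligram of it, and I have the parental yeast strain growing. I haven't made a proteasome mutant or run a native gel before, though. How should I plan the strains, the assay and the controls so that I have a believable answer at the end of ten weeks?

Compare wild-type and weakened proteasomes on native gels after adding your protein.

1. In weeks 1 and 2, request two Rpt tail mutants with their matched parent, since borrowing beats building. Prefer Rpt3 and Rpt5, each lacking all three terminal HbYX residues, though last-residue deletions also work. Rpt2 is milder and needs all three removed. Freeze your protein in aliquots.
2. In weeks 3 and 4, practice on fresh lysates using 3.5% gels, run cold with 1 mM ATP and 5 mM magnesium throughout. Confirm the mutants retain some capped proteasomes, as they should.
3. In weeks 5 to 7, titrate 0.05 to 5 µM protein for 30 minutes at 30°C. Include buffer, boiled protein and mock purification controls, plus 1 µM Nas6 as a positive control. Regenerate ATP, because depletion alone releases caps.
4. In weeks 8 to 10, run three biological replicates, quantifying by anti-20S blot.

Selectivity means mutants lose a greater fraction of capped proteasomes than wild type, relative to their own buffer controls, while free 20S rises.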